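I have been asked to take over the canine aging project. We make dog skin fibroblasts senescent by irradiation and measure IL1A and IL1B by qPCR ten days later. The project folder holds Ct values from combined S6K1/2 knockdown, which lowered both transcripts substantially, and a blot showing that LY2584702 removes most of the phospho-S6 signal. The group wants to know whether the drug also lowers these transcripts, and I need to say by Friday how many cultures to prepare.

My first impulse is to size this from the knockdown, since the blot says the drug works. But the blot only tells me that the drug is active. In human fibroblasts undergoing RAS-induced senescence, this compound suppresses phospho-S6 yet lowers IL1A and IL1B only slightly, while depleting either kinase lowers cytokines and hardly moves phospho-S6. Nobody is sure why. That evidence covers one compound in one model, so my irradiated dog cells need their own pilot.

Until I have transcript data for the drug itself, I will assume a 20% reduction and accept that I may see nothing. This is a judgment, and it drives the workload more than any other choice. In cycles, it is δ = −log2(1 − 0.20) = 0.32.

Next I need the noise. I will split several independently irradiated cultures between vehicle and drug, normalize each gene to reference genes, and calculate s, the standard deviation of the paired ΔCt differences.

For 80% power at two-sided α = 0.025 per gene, I need about 9.5(s/δ)² + 3 pairs. If s turns out to be 0.4, that means 18 pairs. Expecting the transcripts to halve would have led me to prepare only five. If 18 is beyond us, I will aim to rule out a large reduction with a confidence interval.

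I will start with 2 µM LY2584702 and use 25 nM Torin1 and combined S6K1/2 knockdown as positive controls, replacing the drugs every two days. I will also confirm that LY2584702 lowers phospho-S6 Ser240/244, leaves phospho-4EBP1 intact and keeps the cells arrested.

On Friday I should warn everyone that a weak response is believable if those controls work. It would neither contradict our knockdown nor show that the cells can do without S6K.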